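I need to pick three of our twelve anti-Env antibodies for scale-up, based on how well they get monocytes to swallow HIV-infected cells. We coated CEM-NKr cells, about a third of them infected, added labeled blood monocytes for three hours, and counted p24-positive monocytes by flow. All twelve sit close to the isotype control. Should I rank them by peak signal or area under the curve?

This signal arises when a monocyte encloses an infected cell. CEM-NKr cells are probably too big to enclose, so either ranking could just order noise. Repeat the titrations on activated primary CD4+ T cells, which are smaller than monocytes. Having 10–40% infected is enough. Rank by the percentage of monocytes that are p24-positive and lack surface CD3, minus the matched isotype value. Experience differs between labs, and size is an unproven explanation, so run both targets together with a few antibodies before dropping any candidate.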